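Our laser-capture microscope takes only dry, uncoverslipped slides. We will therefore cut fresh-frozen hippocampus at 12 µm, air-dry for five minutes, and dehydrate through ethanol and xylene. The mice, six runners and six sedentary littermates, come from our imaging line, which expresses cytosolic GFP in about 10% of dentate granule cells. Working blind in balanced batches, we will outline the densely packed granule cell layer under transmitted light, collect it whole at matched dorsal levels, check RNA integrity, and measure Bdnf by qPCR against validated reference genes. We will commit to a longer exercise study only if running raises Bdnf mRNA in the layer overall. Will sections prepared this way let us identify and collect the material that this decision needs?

The decision requires Bdnf mRNA from the whole granule cell layer, so the preparation must leave that layer recognisable and its RNA measurable.

The first concern is GFP. Soluble cytosolic GFP can leak from unfixed sections, and dehydration is expected to quench much of its fluorescence. That would matter if labelled cells had to be selected. Here, however, outlines are drawn under transmitted light and the layer is collected whole, so no step uses the signal. Both groups come from the same line, so the transgene does not confound the comparison either.

The next question is whether the layer can be seen without a coverslip. Dry sections scatter light and lose fine cellular detail, but the target is a band of tightly packed cell bodies roughly 50 to 100 µm wide, with a distinctive V shape between the molecular layer and hilus. Tracing it requires only that coarse architecture. The edges may include a few subgranular or hilar cells, but granule cells will dominate, and blind outlining keeps boundary choices from favouring either group.

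The RNA must also survive. RNases need water, and brief drying followed by ethanol and xylene limits their opportunity to act. The planned integrity check would reveal serious degradation. Quantity should be ample, since each section through the layer contains hundreds of cells or more.

Finally, a group difference could arise from sampling position, processing order or a reference gene that responds to running. Matched dorsal levels, balanced batches and validated references address these in turn.

The one likely casualty of the preparation, GFP fluorescence, is therefore irrelevant to the decision. These sections should allow the required material to be identified and collected, and the work should go ahead as planned.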